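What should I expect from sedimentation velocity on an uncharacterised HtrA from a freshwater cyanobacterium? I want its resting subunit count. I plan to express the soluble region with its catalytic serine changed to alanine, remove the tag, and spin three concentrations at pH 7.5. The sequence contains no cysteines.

Stray disulfides often produce false oligomers, but without cysteines you can forget those. What limits my prediction is that you will be weighing an engineered proxy. Switching off a protein's chemistry need not leave its other behaviour alone, and the proxy cannot tell you what else has moved. In at least one Gram-positive HtrA, Ser→Ala yields mostly hexamers although the wild type is monomeric. Nobody knows why, and for your enzyme it is only a suspicion, but a fast boundary could lead you to report too many subunits.

Nor would a trimer validate the sample. Many HtrAs from Gram-negative organisms like yours are trimers, but cyanobacterial HhoA can rest as a hexamer, and the few Gram-positive ectodomains examined purify as monomers without inactivation. Since the mutation itself may change assembly, even removing bound peptides won't settle this. Make the otherwise identical wild type, check that it cleaves β-casein, and spin it without substrate beside the mutant at matched concentrations. Run a gel before and afterwards. If it stays intact, take the resting state from it. If intact wild type proves unobtainable, call your assignment provisional.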